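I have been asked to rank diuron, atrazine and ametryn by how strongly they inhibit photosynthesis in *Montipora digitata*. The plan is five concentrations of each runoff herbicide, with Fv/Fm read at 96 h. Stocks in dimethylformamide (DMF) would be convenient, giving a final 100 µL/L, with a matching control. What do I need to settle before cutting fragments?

The carrier comes first. My fluorometer can't tell me whether the coral is ignoring DMF. One clone of this species, possibly others, ejects mesenterial filaments in it, probably even below my proposed dose. Yet its Fv/Fm, bleaching, tissue loss and mortality show no detectable change over 96 h at 1,500 µL/L. I don't know that DMF would shift the ranking, but I couldn't call that control unaffected.

Diuron can go in without it. I'll stir 50 mg/L in seawater for at least 48 h at 26.5 ± 1.5 °C, allow at least 1 h of settling, and dilute from the central 80%. I'll try the other two with excess solid as well. Solutions get renewed at 48 h, and I'll analyse fresh and aged water, since nominal values could distort the ranking. Solubility sets my top dose.

Should any herbicide need DMF, I'll keep it low and uniform, and record ejection by stereomicroscope at 96 h in six fragments per group, including solvent and seawater controls. I'm starting with three solvent-free stocks.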